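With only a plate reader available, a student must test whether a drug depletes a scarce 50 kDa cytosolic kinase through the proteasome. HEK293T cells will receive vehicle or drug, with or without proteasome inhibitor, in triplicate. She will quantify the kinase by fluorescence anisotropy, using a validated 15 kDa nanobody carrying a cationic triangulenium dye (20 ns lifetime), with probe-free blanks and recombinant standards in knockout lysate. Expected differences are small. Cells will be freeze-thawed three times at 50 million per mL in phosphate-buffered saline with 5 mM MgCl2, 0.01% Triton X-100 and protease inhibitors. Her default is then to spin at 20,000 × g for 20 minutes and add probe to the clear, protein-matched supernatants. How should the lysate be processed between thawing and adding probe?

I'll start with whether binding gives a usable signal. The nanobody should have a rotational correlation time near 6 ns and the 65 kDa complex near 25 ns, so a 20 ns lifetime separates them well. But the kinase is scarce and the differences are small, so anything else that slows the probe matters.

Probe-free blanks cover autofluorescence and scatter. Triton at 0.01% is about 0.16 mM, just below its critical micelle concentration, and the spin removes large debris. Protein matching and knockout-lysate standards should cover bulk viscosity.

What else stays in that clear supernatant? Spinning at 20,000 × g for 20 minutes leaves most ribosomes and soluble RNA, and the magnesium helps keep ribosomes intact. At 10 to 20 pg of RNA per cell, I expect up to 0.5 to 1 mg/mL, or millimolar nucleotide, against presumably nanomolar probe. The dye is a flat aromatic cation, well suited to binding nucleic acids. Physiological salt weakens the electrostatic attraction but doesn't abolish stacking, and validating the nanobody's specificity doesn't exclude sticking through its label. Even weak binding could put several percent of the probe on slowly tumbling material, mimicking bound kinase.

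Would the standards absorb that? Only if the background were the same in every sample. Matching protein doesn't match accessible RNA, which could shift with drug, proteasome inhibition or lysis efficiency. Probe-free blanks can't see this, and triplicates won't average away a treatment-linked bias. I don't know that it happens, but it could rival the expected effect.

Spinning harder would remove ribosomes but leave smaller RNAs, while dilution sacrifices scarce kinase. Digestion attacks the binding partner itself, and the magnesium needed is already present. The enzyme must tolerate saline, and I want the lysate kept cold because ordinary protease inhibitors don't fully stop the proteasome.

I'd have her add a salt-tolerant nuclease that degrades both RNA and DNA after the last thaw, incubate for about an hour on ice, then spin as planned, match protein and add probe, treating standards and blanks identically. Beforehand, she should confirm in knockout lysate that more enzyme or time no longer lowers the anisotropy, which should level off near the free-probe value.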